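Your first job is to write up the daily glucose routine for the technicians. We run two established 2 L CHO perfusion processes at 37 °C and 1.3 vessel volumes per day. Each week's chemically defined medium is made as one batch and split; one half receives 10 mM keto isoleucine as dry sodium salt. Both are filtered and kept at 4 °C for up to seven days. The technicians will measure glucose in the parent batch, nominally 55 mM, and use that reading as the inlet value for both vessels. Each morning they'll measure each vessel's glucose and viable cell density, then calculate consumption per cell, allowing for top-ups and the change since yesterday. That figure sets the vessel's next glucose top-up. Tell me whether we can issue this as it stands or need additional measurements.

The parent reading stands in for two media, so I need to know whether they could differ enough to change a top-up. If I assume a residual glucose of 20 mM, the inlet to vessel difference is 35 mM, and consumption is about 46 mmol per liter per day. A 5% error in that would require an inlet error of nearly 1.8 mM.

Could the addition do that? The sodium salt is about 152 g/mol, so 10 mM is 1.5 g/L. Added dry, it contributes roughly 1 mL per liter and dilutes glucose by about 0.06 mM, some thirty times too little. Even if the inlet to vessel difference were only 10 mM, the error would be 0.6%, against a typical cell counting uncertainty of 5 to 10%.

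That leaves out changes after splitting. Filtration does not appreciably retain glucose. Storage would have to destroy about 3% of it in a week, but its reaction with amino acids is very slow at 4 °C, and the keto acid brings no amino group to accelerate it.

I also wonder about the assay, because keto acids scavenge the peroxide that glucose oxidase methods detect. At 10 mM, that reaction typically takes tens of seconds or longer, whereas peroxide is normally captured within about a second of forming. Sample dilution and cellular uptake widen that gap, and the parent sample contains no supplement, so I see no reason for a second assay.

The supplement and its roughly 20 mOsm/kg could change growth or glucose uptake. Those would be real changes, however, and each vessel's own glucose and viable density readings would capture them. At 1.3 volumes per day, the residence time is about 18 hours, so yesterday's top-up will not have washed out completely, but the calculation already allows for top-ups and the change since yesterday.

I am confident we can issue the routine as it stands, with no additional measurements.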